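How can an effective drug appear to do nothing? Blockers of the signalling peptide substance P leave sensory nerve firing unchanged when an isolated mouse colon is briefly inflated. They reduce it during slow inflation to high pressure, probably because only that releases much peptide. In general, a factor's importance cannot be judged from conditions that never draw on it.

**Worked case**

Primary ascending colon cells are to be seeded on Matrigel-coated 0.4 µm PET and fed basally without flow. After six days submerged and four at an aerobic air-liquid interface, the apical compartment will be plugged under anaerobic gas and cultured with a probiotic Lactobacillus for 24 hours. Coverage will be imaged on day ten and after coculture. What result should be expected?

The two images sample very different levels of demand. Day ten corresponds to brief inflation, and the anaerobic coculture to the prolonged stimulus, with the support as the factor whose influence is initially concealed. The first image should show a healthy sheet. In the second, expect holes and possibly the loss of most cells. Anyone forecasting from day ten would overestimate survival.

The remedy comes from experience with this system, and that experience is still narrow. Use 8 µm PET with an anchored collagen film, which may soften the surface and spread nutrients. The large pores alone do not permit confluence.

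Treat the membrane with plasma for five minutes, 5% aminopropyltriethoxysilane for an hour and 1% glutaraldehyde for 30 minutes. Gel 200 µL of neutralised 1 mg/mL collagen I in a 12 mm mould, dry at 40 °C for at least five hours, rinse, and coat with 1% Matrigel. Verify each donor's coverage after the complete exposure.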